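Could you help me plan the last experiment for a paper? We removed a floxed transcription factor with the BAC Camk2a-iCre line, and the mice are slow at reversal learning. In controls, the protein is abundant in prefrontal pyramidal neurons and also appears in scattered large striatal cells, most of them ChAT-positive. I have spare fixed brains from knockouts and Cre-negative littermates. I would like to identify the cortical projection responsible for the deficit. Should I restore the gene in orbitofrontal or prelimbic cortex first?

The BAC Camk2a-iCre line recombines in roughly 80% of striatal cholinergic interneurons as well as in projection neurons. Your mice probably lack the factor in both places, so either cortical rescue could miss the cause.

Start with the spare brains. In controls, measure f, the fraction of protein-positive striatal cells that contain ChAT. Expect a knockout-to-control ratio of 1 − f × r, where r is the fraction of cholinergic cells recombined, provided other expressing cells are spared and old protein has cleared. With f near 1, only about a fifth should remain. The evidence for r near 0.8 is limited, so check it with a reporter cross and ChAT staining.

Next, count protein-positive and ChAT-positive cells separately in matched sections. Protein loss with normal ChAT density indicates deletion in surviving interneurons.

If you find that, compare behavior after cortical viral Cre and after ChAT-Cre deletion before choosing a rescue site. ChAT-Cre also targets the basal forebrain. If cholinergic cells there express your gene, a striatal explanation will require local deletion or rescue.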